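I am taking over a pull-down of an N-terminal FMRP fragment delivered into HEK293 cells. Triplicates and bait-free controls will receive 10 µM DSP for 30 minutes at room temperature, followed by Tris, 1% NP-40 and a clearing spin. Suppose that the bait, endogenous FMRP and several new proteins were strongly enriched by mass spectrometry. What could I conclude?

I will be describing a protein's company after discarding part of the lysate. If a separation removes most of a target according to what it is attached to, the leftovers give a distorted picture. This fragment suffers that fate at 0.5–1 mM DSP, probably because it becomes tied into networks that spin down. A list obtained that way might describe only an odd minority of the bait.

That requires enough crosslinker to make it insoluble, though. This protocol uses 10 µM, within the 1–10 µM range where the fragment stays soluble in these cells and this detergent.

The ordinary interpretation therefore holds. Endogenous FMRP would show that I can recover a known partner, and I would report the new proteins as candidate associates, whether direct, indirect or bridged by RNA. I will proceed at 10 µM as planned.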